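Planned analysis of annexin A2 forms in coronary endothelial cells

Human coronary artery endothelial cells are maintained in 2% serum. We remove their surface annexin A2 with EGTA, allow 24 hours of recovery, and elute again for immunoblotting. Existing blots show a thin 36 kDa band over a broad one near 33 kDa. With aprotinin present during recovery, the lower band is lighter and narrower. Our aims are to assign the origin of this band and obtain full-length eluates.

The narrowing of the band under aprotinin suggests that it held two products and has lost one. Plasmin and a chymotrypsin-like activity, probably serum-derived, leave fragments of nearly equal size, and the latter can be the major source. Raising the aprotinin dose is therefore unlikely to give intact protein.

Recovery medium will contain fresh chymostatin at 30 µM plus α2-antiplasmin at 0.66 µM from the moment stripping ends. Parallel wells will receive either agent or none, and unstripped cultures will be analysed separately because plasmin is less apparent there. Eluates will be resolved across 30–36 kDa and probed with a C-terminal antibody against a stripped-cell lysate reference.

We will score fragment mobility, width and intensity. Two activities will be inferred if each single inhibitor leaves fragments while the combination leaves almost exclusively 36 kDa protein. Serum and supplement will be assayed with a chromogenic chymotrypsin substrate. Since prior support is qualitative and confined to one line, conclusions will apply to our cells and serum lot, without naming the chymotrypsin-like enzyme.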